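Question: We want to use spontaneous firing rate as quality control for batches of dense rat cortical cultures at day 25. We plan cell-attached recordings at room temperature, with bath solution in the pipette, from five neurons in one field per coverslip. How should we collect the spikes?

Best answer: Your method seems gentle, but it still disturbs live cells just before reading them, so you can end up recording their reaction to you. Sequencing labs meet this when they dissociate tissue on ice: the cells still transcribe stress genes, which then look native.

For you, the disturbance is fluid outflow and membrane indentation. These trigger a calcium wave that raises excitability in responding neighbours for minutes, so a sluggish batch could pass. Bath solution in the pipette is no protection, and steady input resistance wouldn't prove recovery.

Keep approach pressure low, and start counting 10 minutes after each seal, never less than five. Reset the timer after misses too. The effect is established for neighbours, and waiting for the sealed cell itself is a precaution, so bin spikes by minute to check that rates have levelled off. Use one delay for every batch.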